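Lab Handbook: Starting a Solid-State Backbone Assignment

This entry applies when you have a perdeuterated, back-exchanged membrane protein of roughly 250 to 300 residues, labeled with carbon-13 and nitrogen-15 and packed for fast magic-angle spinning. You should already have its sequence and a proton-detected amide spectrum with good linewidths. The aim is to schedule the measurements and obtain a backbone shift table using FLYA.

1. Reserve time for one complete linking pair on top of (H)CANH, (H)(CO)CA(CO)NH, (H)CONH, (H)CO(CA)NH, (H)(CA)CB(CA)NH and (H)(CA)CB(CA)(CO)NH. This decision matters most. Those six rely on amide peaks to group carbons, so amide crowding and similar carbon shifts can hold automation to about a quarter of the sequence. One extra pair may bring that to about half.

2. Measure (H)CANH first, followed by short trials of the longer experiments. These tell you what the sample's sensitivity allows and how long it will take.

3. If signal is sufficient, use 4D (H)COCANH and (H)(CO)CACONH as your pair, and consider nonuniform sampling to save time. They show CA and CO together for residues i and i−1, respectively, which removes many false matches.

4. Alternatively, use 3D (H)N(CA)(CO)NH and (H)N(CO)(CA)NH. They connect amide i to N(i−1) and N(i+1), respectively, so their links need no carbon match.

5. Add the experiments to the FLYA library so that it can predict their peaks. Set tolerances to 0.07 ppm for protons and 0.4 ppm for heteronuclei. Perform ten runs with a population of 50 and 15,000 iterations.

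6. Require at least 80% agreement between runs. Count a residue only if it has two or more assigned backbone atoms and adjoins another such residue, because isolated hits are weak evidence.

7. Recalculate with subsets of the peak lists, and move to manual extension when coverage levels off. Spectra beyond the first added pair are likely to bring small gains, and none recovers amides erased by motion or incomplete back-exchange. This also checks the estimates in step 1, which rest on little evidence and justify neither ranking the pairs by efficiency nor dropping a standard spectrum.

8. Trace every automated stretch through the spectra, using the 4Ds if available. Agreement between runs does not prove that an assignment is correct.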